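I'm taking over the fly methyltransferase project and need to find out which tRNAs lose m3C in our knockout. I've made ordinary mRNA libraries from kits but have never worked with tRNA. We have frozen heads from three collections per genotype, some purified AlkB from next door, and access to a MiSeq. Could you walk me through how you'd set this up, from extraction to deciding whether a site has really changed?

I'd read m3C as reverse transcription errors using mim-tRNAseq, splitting each collection into AlkB-treated and mock-treated halves for twelve libraries. A real target shows mismatches in wild type that fall both in the knockout and after AlkB.

- Extract about 100 heads per collection in TRIzol, aiming for at least 5 µg of RNA. Avoid standard mRNA cleanup columns, which lose tRNA. Deacylate at pH 9 for 30 to 45 minutes at 37 °C.

- Test the AlkB on spare wild-type RNA first, using your neighbors' conditions with fresh iron(II), 2-oxoglutarate and ascorbate. Loss of the m3C primer extension stop on a serine or threonine tRNA confirms activity. Check on a gel that the RNA survives, then treat your samples.

- Repair ends with T4 PNK, gel purify roughly 60 to 100 nt, and ligate a preadenylated 3′ adapter to about 100 ng with truncated T4 RNA ligase 2.

- Reverse transcribe with Induro or TGIRT, using the protocol's low salt buffer overnight at 42 °C, since many kit enzymes stall at modifications. ProtoScript II is also an option because, despite being an MMLV derivative, it reads through m3C and leaves frequent mismatches, mostly C to T. Use its supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C, then 16 hours at 35 °C. Other modifications may still stop it, so check coverage at position 32 in your pilot. With any of these, recover all extended cDNA, circularize and amplify with as few cycles as possible.

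- Take one wild-type pair through first. For the full set, use 150-cycle single reads with about 10% PhiX. One v3 run should give 1 to 2 million reads per library.

Analyze with the mim-tRNAseq software, including mitochondrial tRNAs. Look at mismatches and stops, especially at position 32 of serine, threonine and arginine tRNAs and in the serine variable arm. The m1A58 signal is a handy control, as it should respond to AlkB regardless of genotype.

I'd call a site changed with at least 100 reads per sample, a drop of at least ten percentage points that is consistent across collections, and an FDR below 5% in a beta-binomial test using collections as replicates. Confirm the main hits by primer extension or hydrazine and aniline cleavage with a northern blot, which also works if the AlkB disappoints.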